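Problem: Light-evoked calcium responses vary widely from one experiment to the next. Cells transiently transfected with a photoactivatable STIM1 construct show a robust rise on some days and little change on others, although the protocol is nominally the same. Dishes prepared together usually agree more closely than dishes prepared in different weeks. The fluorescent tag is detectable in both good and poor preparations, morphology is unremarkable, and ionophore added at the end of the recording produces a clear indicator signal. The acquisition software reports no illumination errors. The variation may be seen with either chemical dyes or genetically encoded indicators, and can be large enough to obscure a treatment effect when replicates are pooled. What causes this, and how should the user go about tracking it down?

The likeliest cause is variable expression between transfections. A visible tag doesn't guarantee a useful level: too little construct gives weak activation, while too much can shrink the response, by raising calcium in the dark or possibly by outstripping the available Orai. Plot single-cell responses and baselines against tag intensity at fixed settings. If good and poor days fall on one curve, analyse a fixed expression window and standardise DNA, confluence, passage and timing, or make a stable line. If brighter cells respond less, use less DNA or co-express Orai1 from the same transcript.

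If the days don't share a curve, suspect preactivation by room light or focusing. Compare a sister dish handled under red light and rested in darkness for ten minutes.

Next, test thapsigargin with calcium add-back, since ionophore bypasses Orai. Weak entry calls for fresh buffer and a fresh thaw. If entry is normal, measure blue light power at the sample, which software rarely monitors. Meanwhile, compare treatments within each transfection.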